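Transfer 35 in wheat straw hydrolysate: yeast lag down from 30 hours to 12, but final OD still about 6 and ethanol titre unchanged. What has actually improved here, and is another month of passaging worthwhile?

Most likely your yeast now detoxifies furfural and HMF faster, since these mainly prolong lag. That saves 18 hours per batch, while final OD and titre probably reflect the available nutrients and sugar. I wouldn't spend another month on the same regime. Freeze the population and take a week to check:

1. Grow it for about ten generations without hydrolysate, then compare it with the parent in hydrolysate. If the lag stays short, the gain is probably genetic.
2. Measure residual sugars. If the fermentable ones are gone and yield is around 0.45 g/g, titre has little room to rise.
3. If fermentable sugar remains, test extra nitrogen (10 g/L yeast extract) and pH 5.5 separately. In lean medium, xylose-engineered yeast may stop before reaching xylose, so passaging never selects for using it.

If yeast extract gets xylose consumed, passage most lines with it, restarting at OD 0.1 or less. Otherwise, continue only if you need stronger hydrolysate, raising it stepwise. Finally, screen about 20 colonies in your process medium and bank the best.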